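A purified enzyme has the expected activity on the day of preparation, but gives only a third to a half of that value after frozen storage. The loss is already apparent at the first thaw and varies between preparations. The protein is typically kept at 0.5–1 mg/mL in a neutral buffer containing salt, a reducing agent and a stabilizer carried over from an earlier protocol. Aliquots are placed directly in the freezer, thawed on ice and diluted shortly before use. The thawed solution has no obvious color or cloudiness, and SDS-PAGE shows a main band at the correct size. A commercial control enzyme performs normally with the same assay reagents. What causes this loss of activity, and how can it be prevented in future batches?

The likeliest cause is unfolding or aggregation during slow freezing, which exposes protein to ice surfaces and concentrated salt. A clear solution and a normal gel do not exclude this. Sodium phosphate, if present, makes it worse because its pH can fall by up to three units on freezing. The inherited stabilizer may also be too dilute for this enzyme or unsuitable, as mannitol, for example, can crystallize and stop protecting. Oxidation is the next candidate, since DTT and mercaptoethanol decay.

To distinguish these, split a fresh preparation. Keep one portion at 4 °C, freeze one as usual, and snap-freeze others in the current buffer and in 25 mM HEPES, pH 7.5, with the usual salt, fresh 1 mM DTT and 10% sucrose or glycerol. Assay the next day, before and after a hard spin, and measure soluble protein. Choose the stabilizer and its dose by these recoveries, since a dose that stops turbidity rising may still let protein precipitate.

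Improvement with snap-freezing implicates freezing rate, while improvement only in the new buffer implicates formulation. Recovery after 30 minutes with 5 mM fresh DTT indicates oxidation. Loss at 4 °C too suggests general instability, such as cofactor loss or proteolysis, so try adding the cofactor or protease inhibitors.

For future batches, use the best buffer, concentrate to 2 to 5 mg/mL if solubility allows, snap-freeze single-use aliquots, store at −80 °C and thaw quickly in room-temperature water. If losses persist, store unfrozen in 50% glycerol at −20 °C.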